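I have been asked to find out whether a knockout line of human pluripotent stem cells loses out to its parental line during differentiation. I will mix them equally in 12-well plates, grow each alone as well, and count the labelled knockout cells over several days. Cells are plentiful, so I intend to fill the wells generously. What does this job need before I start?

Those generously filled wells catch my eye. In differentiating mouse embryonic stem cells, crowding weakens elimination of Bmpr1a−/− cells, though findings vary between labs. For human cells, I should treat that as something to test. The mouse starting point is 40,000 cells per genotype, so I will try 40,000, 80,000, 160,000 and 320,000 in total, each with matched monocultures. I will divide knockout fold expansion in the mixture by its expansion alone. If that ratio climbs with density, I will work at a lower density where the monocultures stay healthy.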